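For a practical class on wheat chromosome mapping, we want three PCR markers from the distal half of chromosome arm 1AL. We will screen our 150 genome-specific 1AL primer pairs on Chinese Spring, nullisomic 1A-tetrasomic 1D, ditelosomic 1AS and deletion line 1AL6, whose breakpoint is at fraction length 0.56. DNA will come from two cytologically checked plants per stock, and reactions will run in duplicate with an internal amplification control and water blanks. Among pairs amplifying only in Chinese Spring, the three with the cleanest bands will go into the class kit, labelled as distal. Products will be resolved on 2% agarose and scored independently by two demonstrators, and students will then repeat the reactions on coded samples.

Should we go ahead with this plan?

The stocks support the label you want to use. Failure in nullisomic 1A-tetrasomic 1D places a product on 1A, failure in ditelosomic 1AS places it on the long arm, and failure in 1AL6 places it in the segment that line has lost. A breakpoint at 0.56 leaves the outer 44% of the arm missing, all of it within the distal half. Cytological fraction lengths are uncertain by a few hundredths, but a marker would have to sit almost on the breakpoint, with the error in the unfavourable direction, for that to matter.

A shortage of candidates looks unlikely. Evenly scattered primers would put about 66 of the 150 pairs in the deleted segment, and gene-based primers would probably put more there, since wheat genes are concentrated distally. Even if half performed poorly, you would have about ten times what you need. Choosing the cleanest bands introduces no harmful bias, because you want dependable teaching markers and are making no claim about marker distribution.

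Wheat deletion stocks can carry additional losses. One on another chromosome could not explain absence from all three stocks, however, so a misleading result would require a hidden proximal deletion within 1AL itself that happened to include a chosen marker. I would judge that a small risk. Failed PCR is the more ordinary way to get a false absence, and the internal control, two plants and duplicate reactions address it well. Amplification from 1B or 1D would leave bands in the aneuploids and simply exclude that pair. The screen comes to about 2,400 reactions, or 25 plates before blanks, which is substantial but feasible, and 2% agarose is adequate for scoring presence or absence.

Yes, go ahead as planned, and label the three selected markers as distal.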